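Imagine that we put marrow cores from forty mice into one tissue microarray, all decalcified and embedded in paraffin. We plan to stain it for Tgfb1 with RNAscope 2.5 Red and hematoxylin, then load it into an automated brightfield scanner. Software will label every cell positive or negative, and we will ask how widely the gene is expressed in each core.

Now, the software can score only what the scanner captures. In brightfield, this transcript looks largely confined to megakaryocytes. But the red product fluoresces, and a TRITC/Cy3 filter reveals signal in most marrow cells. So keep your scan for morphology, and take that very slide to a widefield fluorescence instrument. Image a matched dapB array at identical settings, because only signal above that background counts, and confirm RNA preservation with a positive-control probe. Let the software find cells in the scan, and have it judge expression from fluorescence.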